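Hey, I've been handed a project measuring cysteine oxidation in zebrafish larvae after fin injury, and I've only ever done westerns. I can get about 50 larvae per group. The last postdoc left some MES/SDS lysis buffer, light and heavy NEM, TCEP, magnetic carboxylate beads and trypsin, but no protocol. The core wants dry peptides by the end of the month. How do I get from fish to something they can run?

Those reagents suggest differential labelling: light NEM blocks reduced cysteines, TCEP frees reversibly oxidised ones, and heavy NEM labels those. The beads remove SDS by a method called SP3. Practise on spare larvae, then aim for at least three independent pools per group, about 15 larvae each.

Euthanise, remove the water and immediately homogenise in 100 µl buffer (1 to 2% SDS, pH 6 to 6.5) with fresh 50 mM light NEM. Incubate for an hour at 37 °C, spin and measure protein by BCA. The mildly acidic buffer limits artificial oxidation and can go straight onto the beads, NEM included, even though SP3 protocols usually specify pH 7 or above.

Mix 20 µg protein with 200 µg rinsed beads, add ethanol to 60% and shake for ten minutes. On a magnet, wash three times with 80% ethanol, since leftover light NEM spoils the ratios. Resuspend in NEM-free buffer with 5 mM TCEP for 30 minutes, then add 20 mM heavy NEM for an hour.

Repeat the binding and washes. Digest overnight at 37 °C with 0.5 µg trypsin in 50 µl of 50 mM ammonium bicarbonate. Collect the liquid, acidify with formic acid, desalt on C18 and vacuum dry. Ask the core to search for both labels and their hydrolysed forms.

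In your trial, include a sample reduced before light NEM, which should show almost no heavy label. Whole larvae may dilute the wound signal, so ask whether the core can handle pooled tails.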